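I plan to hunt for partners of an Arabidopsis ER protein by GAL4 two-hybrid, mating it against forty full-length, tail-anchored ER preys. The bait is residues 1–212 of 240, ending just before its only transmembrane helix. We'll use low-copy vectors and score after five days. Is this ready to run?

Not quite, because part of a protein is standing in for the whole. Binding often weakens when neighbours that add contacts or maintain shape are removed. A nanobody, for instance, can recognise two histones together yet miss each alone, so testing them singly excludes its real target.

Your bait lacks its anchor region, which may provide a binding surface or position it beside the preys. You could discard genuine partners as blanks.

Although the reporters are nuclear, anchored ER proteins can interact selectively in this assay, and deleting an anchor can erase the signal. Make residues 1–240, with GAL4 at the N-terminus and the native stop codon, your primary bait. Screen the short version alongside it, and retest hits against an unrelated tail-anchored ER bait to detect stickiness.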